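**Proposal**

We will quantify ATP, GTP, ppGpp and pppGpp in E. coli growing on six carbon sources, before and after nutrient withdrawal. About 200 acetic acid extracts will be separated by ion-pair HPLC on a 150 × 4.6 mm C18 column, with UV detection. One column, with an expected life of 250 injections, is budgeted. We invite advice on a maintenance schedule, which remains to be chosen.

**Review**

The budget treats lifetime as a single number for all analytes. A surface that collects contaminants can become useless for a strongly interacting compound long before it is generally worn out.

The vulnerable compound here is ppGpp, whose peak can divide into sharp and flat parts after only 30–50 injections, probably as divalent metals accumulate. Most of the series could therefore read low, by an unknown amount.

Please write in a routine chelating wash, starting at every 20–25 injections, and confirm that the column tolerates pH 8. Suggested volumes are 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and another 30 mL of 5% acetonitrile, since EDTA precipitates in strong solvent. Follow with the organic wash and reload the ion-pair reagent. Shorten the interval if a ppGpp standard deforms.

Washing may still leave basal ppGpp and pppGpp invisible. Test realistically spiked extracts first, and budget for a strong anion-exchange column to measure these two separately, in 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile.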